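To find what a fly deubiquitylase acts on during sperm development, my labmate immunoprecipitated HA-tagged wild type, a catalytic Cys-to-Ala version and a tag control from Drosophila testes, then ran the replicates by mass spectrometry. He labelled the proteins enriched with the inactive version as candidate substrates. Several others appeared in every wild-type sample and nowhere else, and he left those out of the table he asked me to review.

I told him to restore those rows. Removing the catalytic cysteine can abolish substrate binding, probably by letting free ubiquitin sit in the pocket, so a real substrate may come down only with active enzyme. He should test wild type against the tag, repeat that for the mutant, and accept either result at twofold enrichment and 5% false discovery rate. Support for the blocked-pocket explanation is slim, so he should look for mutant-specific ubiquitin bands at 8–17 kDa. The restored proteins deserve a direct deubiquitylation test along with the rest.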